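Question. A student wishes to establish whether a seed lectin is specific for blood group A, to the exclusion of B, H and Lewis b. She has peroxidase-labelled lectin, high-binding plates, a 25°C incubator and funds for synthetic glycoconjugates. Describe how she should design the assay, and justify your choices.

Model answer. Excluding a partner here relies on a minimal imitation of it. Such imitations can bind poorly when surrounding structure normally holds the recognised part in place. A peptide shown to T cells, for instance, can lose potency when its flank is shortened, possibly because it sits less securely in the presenting molecule.

Each sugar is likewise a core in altered surroundings, so a missed ligand could make the lectin look falsely A-specific.

Because a glycan can bind on one carrier and fail on another, she should coat all four on both polyacrylamide and albumin at about 10 µg/ml, subtracting the matching bare carrier. Confirmed coating does not establish access. Before excluding any glycan, she needs negatives on both carriers at 25°C and 4°C, working controls, and a consistent pattern on phenotyped saliva.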